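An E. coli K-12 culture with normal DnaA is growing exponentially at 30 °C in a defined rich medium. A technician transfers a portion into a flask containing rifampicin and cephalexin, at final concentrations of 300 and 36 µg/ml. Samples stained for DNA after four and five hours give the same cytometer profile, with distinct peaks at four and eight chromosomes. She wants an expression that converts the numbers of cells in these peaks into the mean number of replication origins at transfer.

Begin with one cell that has k origins at transfer. Moving forks copy the rest of the chromosome but create no further origins. Only initiation does that, adding one for every origin that fires. If e origins fire after transfer, all forks finish, and the cell does not divide, its final chromosome number is

n = k + e.

Averaging over the population gives

mean k = Σ n·f(n) − mean e,

where f(n) is the fraction of cells ending with n chromosomes. The ordinary calculation takes the last term to be zero.

That assumption is unsafe when chloramphenicol is the arresting drug. Although protein synthesis ceases almost at once, initiation goes on for longer than in rifampicin. A four-origin cell can then end in a perfectly sharp eight-chromosome peak. Since e cannot be negative, the mean becomes an upper bound, and may be around a quarter too large. Experience varies between laboratories, so users of chloramphenicol should test it against rifampicin on halves of one culture, both with cephalexin.

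This flask, however, contained rifampicin. The strain also lacks the hyperactive or overproduced DnaA that can escape that drug. The technician can therefore neglect e and proceed normally.

1. Confirm that division was blocked from the outset. Cephalexin was present at transfer, so each cell retained its chromosomes.
2. Confirm that replication ended. Distinct peaks that stay unchanged between four and five hours meet this requirement.
3. Count the cells in the two peaks, N₄ and N₈, and divide each count by their total to obtain f(4) and f(8).
4. Substitute these fractions to obtain mean origins = (4N₄ + 8N₈)/(N₄ + N₈).

She should report this value unadjusted, as origins per cell measured by rifampicin and cephalexin runout. It carries only the standard qualification that rifampicin has not been shown to stop initiation instantaneously.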